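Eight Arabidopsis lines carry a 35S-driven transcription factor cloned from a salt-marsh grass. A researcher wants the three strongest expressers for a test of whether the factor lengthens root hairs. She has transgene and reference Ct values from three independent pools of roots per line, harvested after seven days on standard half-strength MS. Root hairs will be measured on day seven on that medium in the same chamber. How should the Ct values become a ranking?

With efficient amplification, each PCR cycle approximately doubles the product. A starting amount N reaches a fixed threshold when N × 2^Ct equals that threshold, so N is proportional to 2^−Ct.

Samples also differ in RNA input. Dividing the transgene amount by the geometric mean of the reference amounts cancels that difference. Relative expression is therefore proportional to 2^−ΔCt, where ΔCt = Ct(transgene) − mean Ct(references).

The quantity that matters is expression while the phenotype develops. This equals the measured expression multiplied by any fold change between sampling and assay conditions. In a tolerance assay, that factor can fall well below one, because stress can alter 35S activity or RNA stability. Lines then need measuring with and without stress, and ranking under stress.

Here, root hairs are scored on unstressed plants of the same age, on the same medium, as those sampled for RNA. The factor is therefore one, whatever the donor grass's habitat. She should average ΔCt across each line's pools, take the three lines with the lowest means and proceed to measure root hairs.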